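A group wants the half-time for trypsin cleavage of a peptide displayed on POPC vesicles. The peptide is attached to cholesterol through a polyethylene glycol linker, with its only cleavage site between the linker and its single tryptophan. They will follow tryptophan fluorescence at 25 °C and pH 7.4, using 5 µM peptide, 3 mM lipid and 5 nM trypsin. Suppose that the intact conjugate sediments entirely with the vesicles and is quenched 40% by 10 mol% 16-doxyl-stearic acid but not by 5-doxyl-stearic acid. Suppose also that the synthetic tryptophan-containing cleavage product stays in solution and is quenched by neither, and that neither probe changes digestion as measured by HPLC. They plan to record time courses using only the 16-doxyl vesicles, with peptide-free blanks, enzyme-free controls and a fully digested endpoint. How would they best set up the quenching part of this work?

Quenching by 16-doxyl but not 5-doxyl stearate is a curious pattern for a peptide on a water-soluble linker. The tryptophan might reach deep into the bilayer, or the flexible chain might bring its label towards the surface. That ambiguity would matter for a claim about depth. A half-time requires only that intact and cleaved peptide give different signals, and that the reporter leave the reaction alone.

The supplied facts address both needs. The conjugate sediments entirely with the vesicles, so there is no appreciable free pool being cut unseen. The only cleavage site releases the only tryptophan, and that product stays in solution unquenched, so it will not linger at the membrane and disguise cleavage. Adding 10 mol% fatty acid could alter surface charge or access to the site, but HPLC shows that digestion is unchanged. Parallel time courses with 5-doxyl vesicles would add little, because that probe quenches neither species.

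Scattering from 3 mM lipid will be appreciable, but the peptide-free blanks measure it, while the enzyme-free controls reveal bleaching and drift. Trypsin is a thousand times less concentrated than the peptide, so its own fluorescence is negligible. Relief of 40% quenching would by itself raise the signal about 1.7-fold. The actual change may differ, since tryptophan leaving a membrane often dims and shifts to longer wavelengths. Even so, each species has a fixed brightness, and the signal remains linear in the fraction cleaved. The planned intact and fully digested samples measure the available range directly, and their spectra will show which emission wavelength separates them best.

The group should go ahead with the 16-doxyl vesicles alone, reading at that wavelength and keeping the controls already planned. After blank subtraction, each trace should be scaled between the enzyme-free and fully digested values, with the half-time taken where it crosses the midpoint. There is good reason to trust this as the cleavage half-time at 5 nM trypsin under these conditions, even though the exact position of the tryptophan remains unknown.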